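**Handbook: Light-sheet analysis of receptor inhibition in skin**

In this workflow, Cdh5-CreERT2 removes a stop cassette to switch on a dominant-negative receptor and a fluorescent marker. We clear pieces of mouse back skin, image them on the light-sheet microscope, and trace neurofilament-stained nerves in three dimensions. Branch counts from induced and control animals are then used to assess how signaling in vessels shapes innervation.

1. **Repeat the activation with a driver verified to spare perineurium before crediting vessels.** This nerve sheath expresses VE-cadherin, so Cdh5-CreERT2 can activate your transgene there too. Limited knockout evidence indicates that losing perineurial receptor signaling can alter branching.

2. **Verify each driver in confocal slices.** Marker-positive, CD31-negative sheaths around axons can pass for vessels in renderings.

3. **Test the sheath using Krt19-CreERT.** It spares skin vessels. Compare labeled nerves at matched hair stages and check follicles, which also recombine. Sparse activation makes negatives inconclusive.

4. **Attribute effects to Cdh5-expressing cells meanwhile.** Either population could be responsible.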